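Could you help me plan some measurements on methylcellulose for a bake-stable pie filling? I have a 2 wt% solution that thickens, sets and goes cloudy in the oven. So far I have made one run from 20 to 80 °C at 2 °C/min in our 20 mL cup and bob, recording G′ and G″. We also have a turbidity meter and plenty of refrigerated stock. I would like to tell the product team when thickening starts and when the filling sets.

Spend most of your instrument time on varying the heating rate. Your existing run could read low, even though a big sample sounds as if it should read high. A sensor warming behind the liquid might explain such shifts, but that is unproven, and reports conflict. You will have to see what methylcellulose does in your fixture.

1. Heat separate portions of cold stock at 2, 1, 0.5 and 0.2 °C/min, using small strain at 5 rad/s. Reused material may retain associations.

2. Graph the G′ upturn temperature against rate, note which way it moves, and keep only the slow results that agree. Methylcellulose has slow kinetics of its own, so if it keeps drifting, go slower or report it as rate dependent.

3. Immerse a thermocouple to separate thermometer error from those kinetics. Turbidity cannot settle this, since its rate trend may run the opposite way.

4. Give the team the upturn as the start of thickening, after confirming it across 1–30 rad/s. It may reflect a pre-gel state that comes before setting and cloudiness.

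5. For setting, run constant-temperature sweeps and locate where tan δ is flat across frequency.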